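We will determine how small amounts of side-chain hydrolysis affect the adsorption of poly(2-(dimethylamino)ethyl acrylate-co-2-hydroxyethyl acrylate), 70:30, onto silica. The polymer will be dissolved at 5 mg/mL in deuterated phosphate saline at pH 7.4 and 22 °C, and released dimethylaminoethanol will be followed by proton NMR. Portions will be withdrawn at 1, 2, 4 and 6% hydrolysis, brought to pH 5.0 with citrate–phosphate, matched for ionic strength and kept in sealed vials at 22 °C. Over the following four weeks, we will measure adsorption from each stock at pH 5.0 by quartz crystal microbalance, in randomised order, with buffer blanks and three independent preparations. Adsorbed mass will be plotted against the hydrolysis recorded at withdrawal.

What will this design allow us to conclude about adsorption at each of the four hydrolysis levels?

The horizontal axis records hydrolysis at withdrawal, whereas adsorption is measured up to four weeks later. The design therefore depends on pH 5.0 holding the polymer essentially unchanged in water at room temperature.

Acidification should slow the reaction greatly, but the side chains give reason to doubt that it will stop. The protonated amine that binds the polymer to silica also withdraws electron density from its ester and attracts hydroxide. The hydroxyethyl units are not necessarily inert spacers either, since neighbouring hydroxyl groups can assist ester cleavage. Citrate and phosphate may add some buffer catalysis.

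The timescales matter here. Dropping from pH 7.4 to 5.0 lowers hydroxide about 250-fold, so even if the rate falls fully in proportion, four weeks of storage equals nearly three hours under the original conditions. I would expect the first few percent of hydrolysis to take only hours at pH 7.4, which the authors can compare with their own NMR time course. Storage could thus add an amount comparable to the one or two percentage points separating the samples. Each cleavage also replaces a cationic group with a partly ionised carboxyl, so the drift directly changes the charge governing adsorption.

Other concerns are smaller. Citrate can associate with the polycation and alter adsorbed mass, but it is common to all samples. Released dimethylaminoethanol could compete for silica, although at roughly 2 mM or less it should compete weakly against a polymer in saline. Deuterated solvent changes the reaction rate, but conversion is measured directly.

The existing controls do not address ageing. Randomisation spreads it across the groups without removing it, buffer blanks contain no polymer, and three preparations could all drift reproducibly. The stocks may retain their order, so a qualitative trend could survive.

As written, the design supports a comparison of aged stocks that began at 1, 2, 4 and 6%, but cannot establish adsorption at those levels. I am confident of that limitation, though unsure of the size of the drift. I recommend measuring adsorption on the day each portion is withdrawn and acidified, staggering the preparations as needed, and plotting it against hydrolysis confirmed by NMR on that portion at the time of the run.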